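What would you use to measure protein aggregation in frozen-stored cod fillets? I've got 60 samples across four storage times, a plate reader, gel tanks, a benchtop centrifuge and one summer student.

I'd measure the loss of salt-soluble protein in all 60 samples, then run gels on a subset. Myosin becomes less extractable as it aggregates in frozen cod, so this is the standard measure, and it suits your equipment.

- Take 1 g of white muscle from the same position in each fillet, thawing everything identically.
- Homogenise on ice in 20 ml of 0.6 M NaCl with 50 mM phosphate, pH 7.0. Use short bursts, since foaming denatures myosin.
- Mix gently in the cold for an hour. Dissolve a well-mixed aliquot in an equal volume of 1 M NaOH for total protein.
- Spin the rest at 10,000 g for 20 minutes at 4 °C. Use microtube aliquots if your large rotor can't reach that.
- Dilute supernatants and totals about tenfold and assay in triplicate by BCA, with BSA standards in matching buffers. Report soluble protein as a percentage of total, which should fall with storage.

For the gels, take three or four samples per storage time, extract the pellets in 2% SDS with 8 M urea, and run them on 7.5% gels with and without DTT. Watch myosin heavy chain at about 200 kDa. If DTT restores the band, disulfides are involved, while material remaining at the top suggests other covalent links.

If you also want the mechanism, add a Nash assay for formaldehyde, which cod produces from trimethylamine oxide during frozen storage and which promotes aggregation. If storage was short or very cold and solubility barely changes, ANS surface hydrophobicity can pick up earlier unfolding, provided your reader does fluorescence.

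Allow the student a week to practise on fresh cod until replicate extractions agree within about 10%, then three weeks for duplicate extractions and gels. Put all four storage times in every batch so that improving technique doesn't look like a storage effect, and assay extracts the same day, because freezing them causes further aggregation.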